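"This protein doesn't matter" is the hasty verdict when malaria parasites take up nutrients equally well before and after a transport protein is depleted. The engineered control may already be defective, possibly through incomplete expression, and only the unmodified parent shows how far both have fallen.

"No new minerals formed" is equally unsafe when weathered rock yields less extractable material than freshly crushed rock. Crushing probably creates reactive surfaces that inflate the starting value. In both cases, the baseline carries the signal being sought, and subtraction erases it.

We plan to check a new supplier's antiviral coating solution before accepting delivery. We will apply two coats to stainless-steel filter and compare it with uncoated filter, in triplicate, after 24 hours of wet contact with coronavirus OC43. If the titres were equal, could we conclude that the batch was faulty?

Bare filter corresponds to the defective parasites and the fresh rock. It can itself cut OC43 recovery by roughly 4.5 log beyond the loss on plastic, so equal titres could send a good batch back. Before deciding, do the following.

1. Run at least three sterile plastic dishes with the same inoculum, film, incubation and recovery, to distinguish steel activity from decay.
2. If bare filter falls far below plastic, record the wet test as inconclusive about the batch.
3. Dry 75 µL on coated filter, bare filter and plastic in the cabinet for about three hours, then titrate.
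4. Verify that bare filter now stays near plastic, and judge the batch by its reduction against that filter.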